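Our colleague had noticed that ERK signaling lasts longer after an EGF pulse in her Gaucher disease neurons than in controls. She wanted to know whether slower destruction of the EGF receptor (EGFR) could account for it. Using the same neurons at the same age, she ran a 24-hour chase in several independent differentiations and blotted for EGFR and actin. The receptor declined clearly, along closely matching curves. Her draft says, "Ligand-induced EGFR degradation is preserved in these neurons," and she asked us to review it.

Divide EGFR by actin in each lane, express that ratio as a percentage of its own baseline, and compare the curves across differentiations. If the bands are unsaturated and the uncertainty excludes a meaningful delay, her sentence can stand.

A normal EGFR curve causes trouble when it is used to vouch for receptor degradation in general, or to dismiss a therapy. Receptors reach lysosomes by different routes, and storage disease neurons can clear EGFR while retaining the raft-associated coxsackievirus and adenovirus receptor (CAR). A broad claim would therefore need both receptors tested in differentiated cells.

Her question, however, is about EGFR itself, and she measured it in the very neurons that show prolonged signaling. It is not standing in for any other cargo or cell stage. No CAR result could change her answer, so one receptor is enough.

We recommend keeping the figure and its wording. She can now turn to other explanations for the sustained ERK signal, such as weaker feedback from phosphatases.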